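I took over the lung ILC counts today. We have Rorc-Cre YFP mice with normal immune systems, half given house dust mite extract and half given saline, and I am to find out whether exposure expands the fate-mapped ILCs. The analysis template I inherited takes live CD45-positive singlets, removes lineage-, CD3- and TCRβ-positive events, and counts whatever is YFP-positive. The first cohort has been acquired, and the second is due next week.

Before anything else, I need to add CD5 in its own channel and exclude the positive cells. The template assumes that anything lacking CD3 and TCRβ is not a T cell, but activated T cells can turn both down, and they carry YFP as well. With so many more T cells than ILCs, something like 40–80% of my gate could be the wrong cells. CD5 stays high on them, so it should reveal them.

I will view CD5 inside the final YFP gate, placing the threshold with a fluorescence-minus-one control and each sample's T cells. For every lung I will record the CD5-positive fraction, f, and report the apparent frequency times (1 − f), together with the plot. That rough range has little data behind it, and exposure might change f, so I cannot borrow a value or apply next week's values to the first cohort.

I will describe that cohort by its markers and note that it may include many T cells. Any claim about ILC expansion will rest on the new samples.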